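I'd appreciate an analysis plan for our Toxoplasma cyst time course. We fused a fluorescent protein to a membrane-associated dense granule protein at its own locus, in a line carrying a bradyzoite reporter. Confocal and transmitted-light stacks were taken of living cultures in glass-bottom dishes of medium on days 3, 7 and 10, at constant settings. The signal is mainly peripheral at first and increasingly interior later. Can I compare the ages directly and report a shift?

Yes, you can compare them directly. An apparent inward shift is suspect when fixed cysts are stained in detergent, because mature cysts can lose peripheral membrane proteins that young ones keep. Your cysts were alive in medium, and the fluorescence comes from the fusion itself. Nothing was permeabilized and no antibody had to get in, so extra detergent conditions would add nothing.

Pick reporter-positive cysts without looking at the fusion channel. Outline each at its widest plane using transmitted light, subtract background, and measure mean intensity in successive one-pixel rings from the edge inward. Scale each profile to its maximum to compare shapes, and keep the raw values to distinguish a dimming rim from a brightening center. Plot against fractional radius too, since cyst sizes differ.

For each day, report the proportion of imaged cysts with a rim and the edge-to-interior ratio, summarized by independent culture. If the trend repeats, report that the fusion's signal becomes more internal with age. As with any fusion, confirm that the tag remains attached before extending that conclusion to the protein.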